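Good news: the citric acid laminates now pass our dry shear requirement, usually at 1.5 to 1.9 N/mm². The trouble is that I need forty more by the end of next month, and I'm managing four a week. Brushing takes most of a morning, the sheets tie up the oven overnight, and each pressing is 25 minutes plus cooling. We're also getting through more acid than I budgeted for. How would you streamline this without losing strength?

I'd coat and dry in batches, then press several laminates at once, aiming for ten a week. Forty pressings take only about 17 hours, so most of your time is going on preparation and cooling.

- If you coat both mating faces, switch to one per joint, at about 134 g/m² of 50% solution. That halves the coating work and should save acid. The acid bonds the wood's own polymers, so one coat can serve both faces, and a second can even weaken the joint.
- Replace the brush with a foam roller. Weigh a few sheets before and after to check the spread, and mark the coated faces. A shallow tray and reusing clean surplus will cut waste.
- Rack the sheets with gaps under a fan, then finish in the oven at your usual temperature. Weigh hourly and stop at the moisture content your overnight drying gives. Bag them for pressing that week.
- Press laminates of equal thickness side by side, scaling the force to the total area. If they won't fit, stack two with a metal plate between them, extending the time until the innermost bond gets its usual heating.
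- Keep the press hot. Release pressure slowly and cool the panels under a weight elsewhere, with a second set of plates ready to load.

Trial this on two panels with your present coating, plus two coated on one face per joint (or with a quarter less acid if you already do that). Adopt the reduction only if the weakest specimens pass comfortably. Keep the temperature and 25 minute cure, since shortening it saves little. If hot unloading causes blisters, go back to cooling under pressure and rely on fuller loads.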